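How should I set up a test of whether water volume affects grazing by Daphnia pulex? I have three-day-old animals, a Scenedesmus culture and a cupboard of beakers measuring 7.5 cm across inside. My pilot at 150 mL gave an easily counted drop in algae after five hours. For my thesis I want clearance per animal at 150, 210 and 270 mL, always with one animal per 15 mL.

Most people would fill the same beakers to three levels. That takes the ratio of water depth to diameter, r, from 0.45 to about 0.8. In relatively taller water, Daphnia swim more slowly and clear less, probably because they spend longer climbing and resting. You could mistake this for a volume effect. Widening at a fixed depth is no cure, since it generally raises clearance.

Hold r constant instead. For V in millilitres, the diameter in centimetres is D = (4V/(πr))^(1/3), and depth is rD. At r = 0.45, your three volumes need diameters of 7.5, 8.4 and 9.1 cm, with depths of 3.4, 3.8 and 4.1 cm.

Give each geometry six grazed and six ungrazed vessels, matching body size, food and intermittent mixing. Clearance is V × ln(Cc/Cg)/(Nt), using final control and grazed densities, animal number and hours. Normal oxygen and matching controls do not rule out a shape effect.

This scaling is reasoned rather than directly tested, and depth still varies. If you can, repeat the series at r = 0.8 and test the interaction between volume and ratio.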